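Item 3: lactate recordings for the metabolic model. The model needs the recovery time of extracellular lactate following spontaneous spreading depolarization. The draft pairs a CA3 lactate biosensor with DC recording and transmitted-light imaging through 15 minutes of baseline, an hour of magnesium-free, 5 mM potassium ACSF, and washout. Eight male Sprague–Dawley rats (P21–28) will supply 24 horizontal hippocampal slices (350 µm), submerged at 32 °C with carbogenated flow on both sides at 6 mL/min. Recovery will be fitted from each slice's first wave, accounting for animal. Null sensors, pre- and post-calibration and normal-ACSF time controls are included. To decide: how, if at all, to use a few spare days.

For the first fifteen minutes, this slice is unusually well looked after. It is only 350 µm thick, held at 32 °C and washed on both faces with oxygenated solution at 6 mL/min. Then magnesium begins to leave, NMDA receptors lose their block, and the raised potassium encourages CA3 to burst. Young hippocampal tissue should readily become epileptiform.

But to tip into spreading depolarization, it must accumulate potassium faster than pumps, glia and the bath can remove it. Here the pumps are well supplied with oxygen, and both surfaces drain into fast-moving solution. I can easily picture the slice discharging for the whole hour without ever producing a wave. Magnesium-free solution can provoke such waves, but this chamber works against them, and the analysis assumes that each slice supplies one. A low yield would also leave the fits representing the most vulnerable slices.

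If a wave does come, the measurement looks well protected. DC recording and imaging together should distinguish it from a seizure-like event. The null sensor reveals electrical and nonspecific chemical artefacts, calibration at both ends captures drift, and using first waves avoids the effects of previous ones. Lactate will escape into the bath as well as being consumed, so recovery belongs partly to this chamber. That makes me reluctant to slow the flow casually to obtain waves, because it would alter the very time being measured. None of these controls, however, establishes that there will be an event to fit.

I would spend the spare days running about six slices from two rats through the exact protocol, using just DC recording and imaging. If most produce a spontaneous wave through CA3 early enough to follow recovery, proceed unchanged. If waves are rare or absent, keep the perfusion and trigger one per slice with a focal potassium chloride puff away from the sensor, recording explicitly that the model's value then describes recovery from evoked waves and is only a proxy for spontaneous ones.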